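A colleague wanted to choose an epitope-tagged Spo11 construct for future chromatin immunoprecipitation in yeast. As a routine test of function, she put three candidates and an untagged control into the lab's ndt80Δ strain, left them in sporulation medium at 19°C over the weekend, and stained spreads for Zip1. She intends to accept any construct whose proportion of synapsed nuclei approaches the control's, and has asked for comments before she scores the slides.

This test could pass a badly impaired construct. A tag can weaken Spo11, and a long, cold arrest can bring some severe hypomorphs from almost no synapsis to some synapsis in nearly all nuclei, probably because breaks keep forming. Other hypomorphs barely respond, so even the best-looking candidate may be the wrong choice. The untagged control has little to gain from waiting and cannot reveal this.

She should repeat the test in homozygous NDT80 diploids at the temperature planned for the immunoprecipitations. After piloting each strain, she should harvest when Red1-positive nuclei and synapsis peak, co-stain Red1 and Zip1, and choose 100 or more nuclei by Red1 alone. The readouts are the fraction with at least two Zip1 lines and, among those, the fraction with lines throughout. The winner should also hold up at neighboring times and in a physical crossover assay without arrest.

Whether these particular tags respond to arrest is unknown. Her existing slides, compared with unarrested cultures at 19°C, would answer that separate question.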